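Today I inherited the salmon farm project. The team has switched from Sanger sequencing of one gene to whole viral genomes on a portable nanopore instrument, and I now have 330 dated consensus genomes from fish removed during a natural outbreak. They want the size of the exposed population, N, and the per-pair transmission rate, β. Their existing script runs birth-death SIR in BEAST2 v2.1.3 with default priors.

Changing the sequencer leaves the inference untouched, so I still risk an N roughly fivefold high and a β roughly tenfold low, however well the chains converge.

I'll cross-check both through approximate Bayesian computation, which usually recovers them better. That means dating my tree, simulating ten size-matched trees per proposal, and steering the chain toward higher mean tree-shape kernel similarity. Removal and sampling rates can stay with BEAST2, which handles them more accurately.

Other groups' experience is uneven, so I'll put simulated genomes with known parameters through both pipelines first.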